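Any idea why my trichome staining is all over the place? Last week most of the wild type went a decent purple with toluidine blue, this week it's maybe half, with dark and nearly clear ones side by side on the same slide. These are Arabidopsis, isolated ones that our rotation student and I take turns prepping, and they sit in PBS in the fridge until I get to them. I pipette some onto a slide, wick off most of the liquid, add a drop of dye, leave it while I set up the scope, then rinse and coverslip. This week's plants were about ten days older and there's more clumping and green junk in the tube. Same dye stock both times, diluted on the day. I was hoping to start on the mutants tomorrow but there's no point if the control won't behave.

My best bet is uneven dye access during too short a stain. Gently stirred trichomes can need about an hour in toluidine blue, while vortexed ones mostly colour in five minutes, probably because damaged walls let dye in. A brief stain can therefore magnify handling differences between you and the student. Clumps also shield some trichomes while debris soaks up dye. Staining on the slide adds to this, because leftover PBS dilutes the drop and the timing varies.

I'd tackle these in order:

1. Clean up and standardise the staining. Wash the trichomes on a 100 µm strainer, pick out leaf fragments and disperse clumps with a cut tip. Stain a small amount in a tube with 0.5 mL of 0.05% toluidine blue for a timed hour in the dark, flicking occasionally. Use the same diluent each time, rinse twice in water and view straight away.
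2. Compare how you and the student prep. Harder stirring makes more green junk, and longer exposure to EDTA or EGTA, including any left in the tube, may remove some pectin, though I'd suspect that only if a long stain and ruthenium red are both weak. Agree on one method, speed, time and washing routine.
3. Limit the fridge time. Stored trichomes can clump and grow microbes, so stain within a day of isolation.
4. Match plant age. Ten extra days can change the walls, and ageing leaves break up more easily. Use the same age and leaf positions, skipping any that are yellowing.

You can check today by staining this week's prep both your usual way and by the tube method, alongside last week's if any remains. Sample the tubes at 5, 30, 60 and 120 minutes, and adopt the time when the purple fraction stops rising. If the tube method evens things out, go ahead with the mutants tomorrow. If clean, separate trichomes still vary, the difference is in the material. In that case, you and the student should each prep half of one fresh harvest at the younger age. A difference between you points to technique, while two good preps point to age or storage.

When you start the mutants, have one person prep them alongside wild type of the same age, check that their staining has also levelled off, and code the tubes so that you score blind.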